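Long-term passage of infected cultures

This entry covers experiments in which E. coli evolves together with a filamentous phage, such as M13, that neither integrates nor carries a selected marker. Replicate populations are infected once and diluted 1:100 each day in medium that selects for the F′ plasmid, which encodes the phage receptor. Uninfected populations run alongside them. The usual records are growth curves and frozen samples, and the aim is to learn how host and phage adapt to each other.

1. Grow uninfected ancestor overnight from frozen stock for every transfer, so that it does not evolve. Dilution alone can leave most populations without phage, even when infection aids growth and F′ is selected. Established infections probably shed phage-free daughters as output falls, whereas fresh hosts allow new infections.
2. Dilute the ancestor 1:100, then combine 2 µl with 2 µl of the previous culture and 196 µl of medium. This supplies about 1% fresh hosts while leaving room for host evolution.
3. Adjust for unequal densities using f = A/(A + E), where A and E count ancestral and transferred cells as volume times density. The minimum effective fraction is unknown, so pilot several, including zero, in new systems.
4. Supplement uninfected controls equally, because the addition brings gene flow.
5. Every five passages and at the end, spot 2 µl of each population's filtrate on a 0.7% agar overlay seeded with ancestor. Fast growth can outlast the phage, so growth curves cannot replace this test. Include controls to catch contamination.
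6. Follow negative spots with PCR for phage genes, since defective or integrated genomes can remain.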